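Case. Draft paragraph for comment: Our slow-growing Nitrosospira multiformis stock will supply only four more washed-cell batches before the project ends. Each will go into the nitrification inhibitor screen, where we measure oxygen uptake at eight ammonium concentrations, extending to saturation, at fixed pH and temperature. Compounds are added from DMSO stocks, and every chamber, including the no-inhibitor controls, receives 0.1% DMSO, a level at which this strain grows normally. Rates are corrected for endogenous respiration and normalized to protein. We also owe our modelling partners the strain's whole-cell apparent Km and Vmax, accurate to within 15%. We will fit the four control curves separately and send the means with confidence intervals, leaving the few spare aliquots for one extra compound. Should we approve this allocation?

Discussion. The control curves look like free kinetic data, but I need to know whether they describe the strain or the strain in solvent. A level of 0.1% DMSO sounds negligible until I convert it, and it comes to about 14 mM. That is far above the free ammonia concentration at the bottom of these curves.

I know that ammonia monooxygenase is a promiscuous enzyme, interacting with many small organic molecules, including sulfur compounds. DMSO could therefore inhibit it or compete as an alternative substrate. I don't know its potency in this strain. For simple competition, however, an inhibition constant as weak as about 90 mM would raise the apparent Km by 15%, using up the entire allowance.

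Does normal growth rule that out? Growth cultures ordinarily have plentiful ammonium, which is exactly where competition is hidden. Km could shift while growth and Vmax look untouched. Subtracting endogenous respiration wouldn't remove an effect on ammonia oxidation, and four curves with the same solvent could give tight confidence intervals around the wrong value. Matching the solvent serves the inhibitor comparison, but the modellers need absolute numbers.

I can set aside the other candidates. Fixed pH and temperature keep the ratio of ammonia to ammonium constant. Oxygen uptake includes downstream respiration, but that is appropriate for whole-cell parameters. The curves reach saturation, and separate fits preserve variation between batches. The solvent is the one bias that this design cannot reveal, and after the fourth batch there will be no cells left to check it.

So I would not approve the allocation as drafted. I would drop the extra compound and spend the spare aliquots on DMSO-free ammonium curves, paired with the solvent controls from the same batch, starting with the first and covering as many batches as possible. If aliquots are tight, I would favour concentrations around and below Km, plus one at saturation. The partners should receive the solvent-free estimates, with the screen controls pooled in only if agreement is comfortably within 15%. DMSO may prove harmless, but I am confident that finding out is worth one compound.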